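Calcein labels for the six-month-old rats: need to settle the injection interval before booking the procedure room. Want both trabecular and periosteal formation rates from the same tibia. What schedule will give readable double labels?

I'd use a ten-day interval, injecting 13 and 3 days before collection. At six months, periosteal apposition is slow enough that closely spaced labels merge, while much longer intervals lose trabecular double labels as sites start or stop forming. Ten days is a good compromise.

1. Book the first injection for a Friday, the second for the Monday ten days later, and collection for that Thursday. Keep the timing identical across groups.
2. Give calcein at 10 mg/kg subcutaneously, weighing each rat on the day. Make it at 10 mg/ml in saline with 2% sodium bicarbonate, check that the pH is near 7.4, filter sterilise and protect it from light.
3. Fix the tibiae in 70% ethanol in the dark and embed in methyl methacrylate. Do not decalcify, as that removes the label.
4. Divide each tibia before embedding. Take frontal sections of the proximal metaphysis, about 5 to 10 µm thick, and measure the secondary spongiosa starting 1 mm below the growth plate. For the periosteum, take cross sections just proximal to the tibiofibular junction. Read both unstained.

At apposition rates of 0.5 to 1 µm per day, the labels will lie 5 to 10 µm apart, which is readable with a 20x or 40x objective. Some single-labelled or unlabelled periosteum is normal at this age.

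Stretch the interval to 14 days if you expect suppressed formation, as with unloading or antiresorptives. Seven days is enough if every group has strongly stimulated formation. If the periosteum is your main endpoint and you can't run a pilot, add alizarin complexone at 30 mg/kg about 24 days before collection. That gives you a three-week cortical interval while preserving the calcein pair for trabecular bone.

Check for bright yellow-green urine in the hours after each calcein dose, and note any leakage at the injection site, because a missed dose can later look like low formation.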